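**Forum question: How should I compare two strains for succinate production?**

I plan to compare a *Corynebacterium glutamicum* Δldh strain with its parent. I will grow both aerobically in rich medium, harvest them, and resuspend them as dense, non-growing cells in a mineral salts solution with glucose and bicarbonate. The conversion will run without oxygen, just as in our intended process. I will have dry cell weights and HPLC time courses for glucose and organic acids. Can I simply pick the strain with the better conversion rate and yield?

**Best answer**

Yes, those are the right measures for your process.

Judging a Δldh strain gets harder when it has to grow under oxygen limitation. In 3-amino-4-hydroxybenzoate production, such a mutant grows poorly in urea-free CGXII while still making more product than its parent. Urea improves its growth, for unknown reasons, so discarding it on biomass would lose the better producer. There you would include urea and check its effect on titre in both strains.

Your cells, however, do their growing in air and rich medium. They do not need to grow during the conversion, so that stage has no growth deficit to correct. Go ahead as follows.

1. Grow independent replicate cultures of each strain under the same conditions, and harvest them at the same growth phase.
2. Wash the cells and resuspend them at the same dry weight per litre. Measure the density you actually obtain.
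3. Give every vessel the same glucose, bicarbonate, volume, temperature and mixing. Control pH and exclude oxygen in the same way throughout.
4. Sample at the start and at common times afterwards. Remove the cells promptly, then measure glucose, succinate, lactate and acetate.
5. Convert concentrations to amounts, allowing for added base and withdrawn samples.
6. Over the interval in which succinate rises steadily, calculate the specific rate as succinate formed divided by the product of dry cell mass and elapsed time.
7. Calculate yield as succinate formed divided by glucose consumed. Report final titre alongside it, and compare the differences between strains with the scatter among replicates.

Because the vessels start with equal cell mass, a high specific rate cannot merely reflect a small denominator. Keep your conversion solution as planned, and take forward the strain with the better rate and yield.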